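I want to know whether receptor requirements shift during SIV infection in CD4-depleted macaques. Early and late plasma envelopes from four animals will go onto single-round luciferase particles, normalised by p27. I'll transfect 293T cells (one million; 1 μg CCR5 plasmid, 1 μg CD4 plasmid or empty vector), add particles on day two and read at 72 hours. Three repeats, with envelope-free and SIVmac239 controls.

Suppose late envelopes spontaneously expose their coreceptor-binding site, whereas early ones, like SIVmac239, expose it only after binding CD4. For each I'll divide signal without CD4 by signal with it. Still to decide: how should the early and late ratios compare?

Let's start with what CD4 does for the envelope: it opens gp120 so that CCR5 can bind and fusion can follow. An early envelope needs that step, so when we remove CD4, its signal should fall towards background. A late envelope already presents the binding site, so it should keep much of its signal on CCR5 alone. Because we divide each preparation by its own signal with CD4, differences in particle input and general infectivity largely cancel.

We should ask whether overexpressed CCR5 could let everything in without CD4. Abundant coreceptor does help an envelope that opens occasionally, but to erase our contrast it would have to rescue early envelopes almost as well as late ones. If their site stays hidden until CD4 binds, extra CCR5 has little to engage. SIVmac239 checks this in the same cells. Overexpression may make the late ratios higher than they would be on primary cells, but it is unlikely to change the order.

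We also need a trustworthy denominator, since a nearly dead envelope gives background divided by background, which resembles CD4 independence. The envelope-free control covers that: we subtract its signal and calculate ratios only where entry with CD4 is well above it and within the linear range.

So we expect the late ratios to be clearly higher than the early ones. Early envelopes should sit near zero alongside SIVmac239, while late envelopes should reach a substantial fraction of one. They need not reach one, because CD4 can still improve attachment and triggering. Comparing early with late within each of the four animals, we would read that rise as a shift towards CD4-independent entry through CCR5.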